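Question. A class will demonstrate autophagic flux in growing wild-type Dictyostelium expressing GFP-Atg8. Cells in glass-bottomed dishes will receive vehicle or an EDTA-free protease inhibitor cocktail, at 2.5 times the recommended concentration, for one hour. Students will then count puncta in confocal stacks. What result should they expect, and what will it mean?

Model answer. Cocktails can upset cells by stripping away metal ions, but this one omits the chelator EDTA.

The design does interpret a blocker's whole effect as one process. That misleads when the treatment also shifts another source of the signal. Two hours of concanamycin B, for instance, changes counts in autophagy-deficient cells, probably through side effects, so its exposure must be restricted.

However, this cocktail, at this strength for one hour, produces almost no response in autophagy-deficient Dictyostelium. The treatment already falls within the usable window.

Students should expect roughly twice as many puncta with inhibitor, and can read the increase as autophagic flux. They should report both means, their difference and the log2 ratio, which should be near one, as a relative measure.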